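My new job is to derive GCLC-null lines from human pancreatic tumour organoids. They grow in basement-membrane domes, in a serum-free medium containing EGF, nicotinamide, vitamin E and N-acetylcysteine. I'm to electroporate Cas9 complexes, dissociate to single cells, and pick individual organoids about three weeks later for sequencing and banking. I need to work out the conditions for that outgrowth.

The medium already seems to cover the defect, which makes it easy to leave alone. But an additive that covers a predicted weakness helps only if that weakness is what kills, and a precursor can't restore a product when the enzyme that uses it is gone.

N-acetylcysteine supplies cysteine, which my knockouts couldn't turn into glutathione. Vitamin E blocks ferroptosis, but GCLC-null pancreatic cancer lines in serum-supplemented DMEM can die largely by apoptosis, helped by neither. If organoids do likewise, I'll pick only those that retain GCLC and think the knockout impossible. That's a suspicion, since my culture system differs and results are mixed even among labs using cell lines.

I'll split the edited cells between our standard medium and the same medium with fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, the pairing that can support clones in flat culture. Unedited cells in both will show whether organoids tolerate it. I won't rely on glutathione ethyl ester, which may not replenish the pool, or on early growth, since glutathione alone can carry cell lines for four days yet give almost no colonies. I'll keep the supplements through expansion, pick small, late organoids too, and bank in whichever medium yields nulls confirmed by sequencing and immunoblotting.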